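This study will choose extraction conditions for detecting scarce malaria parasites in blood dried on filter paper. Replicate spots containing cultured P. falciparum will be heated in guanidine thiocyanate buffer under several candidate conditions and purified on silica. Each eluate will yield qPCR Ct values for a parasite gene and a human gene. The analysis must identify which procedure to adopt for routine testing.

Parasite and human DNA in the same spot can respond to lysis in opposite directions. A night at 65 °C can improve the human signal while leaving scarce parasite DNA undetectable. Ranking conditions by human Ct could therefore select the worst one, so parasite Ct will be the primary outcome.

1. The reference will be one hour of shaking at 65 °C, followed immediately by binding, washing and elution. Routine lysis will not exceed two hours.
2. Each condition will receive at least three low-density spots, amplified in duplicate. Every batch will include a blank and a low-density positive processed by the reference method.
3. Relative parasite recovery will be calculated as 2^(reference Ct − candidate Ct), assuming efficient amplification. A three-cycle delay means about one eighth as much DNA.
4. Undetected reactions will be reported as failures to detect and never silently dropped.
5. The chosen condition will be confirmed in the final assay, because short amplicons may not predict long ones.

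The evidence for this loss comes from one laboratory, and its mechanism and onset are unknown. We will therefore measure recovery at any new incubation time.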